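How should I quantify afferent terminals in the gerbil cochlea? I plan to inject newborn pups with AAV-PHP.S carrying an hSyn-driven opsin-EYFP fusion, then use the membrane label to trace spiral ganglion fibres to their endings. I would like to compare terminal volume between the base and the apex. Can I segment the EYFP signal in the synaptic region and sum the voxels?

First count how many inner hair cells carry EYFP themselves. Although hSyn is a neuronal promoter, at least one AAV-PHP.S-hSyn construct labels most inner hair cells in the injected ear of neonatally treated gerbils. Afferent endings press against those cells, so your segmentation could add hair cell membrane to terminal volume. A handsome ganglion image would give you no warning.

Take about three ears at your working dose and one from an untreated gerbil. Avoid the opposite ear as your blank, because virus can get there. Stain sections from each turn for the reporter, parvalbumin for neurons and calretinin for inner hair cells. In 30 µm stacks, count all inner hair cells, then those brighter than the non-neural background mean plus two standard deviations. Measure away from the attached endings.

If the neurons are labelled and the row is complete and unlabelled, go ahead and sum voxels. If the row is labelled, report both cell types and measure only endings that you can separate from the hair cell and follow back to a fibre.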